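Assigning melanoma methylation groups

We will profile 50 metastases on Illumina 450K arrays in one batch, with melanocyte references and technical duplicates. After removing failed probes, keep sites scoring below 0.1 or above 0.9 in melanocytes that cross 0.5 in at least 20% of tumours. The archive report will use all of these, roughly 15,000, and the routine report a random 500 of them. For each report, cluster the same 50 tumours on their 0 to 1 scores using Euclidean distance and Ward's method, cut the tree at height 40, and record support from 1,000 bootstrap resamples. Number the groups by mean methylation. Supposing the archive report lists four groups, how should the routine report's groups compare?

Could using fewer sites change the groups? Broad methylation patterns involve many correlated sites, so a random 500 should preserve the relative distances between tumours quite well. The two trees should have similar main branches.

Their heights will differ, however. Euclidean distance grows with the square root of the number of sites, so using one thirtieth as many shrinks distances about 5.5-fold. Ward merge heights, on the usual distance scale, shrink by the same factor. Cutting the routine tree at 40 is therefore like cutting the archive tree at roughly 220.

For even an evenly balanced split of 25 tumours against 25 to survive that cut, the two groups would need a root-mean-square difference of roughly 0.36 across all 500 sites. That would be a very strong division for bulk tumour scores, and finer subdivisions would have little chance. Bootstrapping will not restore them, because the resampled trees share the smaller scale. Group numbers will also lose their correspondence between reports.

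To make the reports comparable, cut both trees into the same number of groups, or lower the routine cut to about 7.3. Most assignments should then agree, apart from borderline tumours.

As written, the routine report will list fewer than four groups, most likely a single group containing all 50 tumours, or two if the main division is very strong.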